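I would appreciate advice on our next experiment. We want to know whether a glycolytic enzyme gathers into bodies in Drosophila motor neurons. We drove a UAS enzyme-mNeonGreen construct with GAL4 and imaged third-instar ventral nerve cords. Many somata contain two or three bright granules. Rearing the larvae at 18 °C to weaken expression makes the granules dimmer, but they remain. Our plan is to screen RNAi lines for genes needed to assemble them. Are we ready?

Hold the screen until you know that the enzyme is responsible for the granules. In C. elegans neurons, mNeonGreen can assemble into nearly static foci with nothing attached, despite its monomeric behaviour in vitro. Low expression does not abolish them, so cooling your larvae, or moving the tag, could preserve an artefact. The worm evidence is slim and does not establish what happens in flies, which makes your own controls essential.

1. Drive mNeonGreen alone with the same GAL4, matching fluorescence, temperature and larval stage. Score granule frequency and diameter in unsaturated stacks of the same neurons.

2. Make an enzyme-mEYFP fusion carrying A206K at the same landing site. This tag remains dispersed in worm neurons, whereas mCherry can aggregate. Compare the two fusions at similar levels, ideally near native abundance.

3. Stain untagged larvae with an antibody against the enzyme.

Start screening if free mNeonGreen is diffuse and both mEYFP and the antibody reveal granules. Otherwise, you risk finding genes that merely govern clumping of the tag.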